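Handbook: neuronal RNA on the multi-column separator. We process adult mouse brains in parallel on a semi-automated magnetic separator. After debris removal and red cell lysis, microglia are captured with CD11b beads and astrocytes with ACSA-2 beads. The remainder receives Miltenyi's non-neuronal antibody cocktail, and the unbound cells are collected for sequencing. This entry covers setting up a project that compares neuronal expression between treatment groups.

The usual practice is to call the unbound cells neurons, but any magnet passes whatever is poorly labeled. The cocktail can reach 90% purity or leave many endothelial cells or oligodendrocytes, whose varying abundance imitates treatment effects.

1. Run a pilot on this separator, because results differ between laboratories.
2. Compare Pecam1 and Cldn5 (endothelium) and Olig2 (oligodendrocytes) with Map2 by RT-qPCR, since the remedy depends on what escaped. Include Rgs5, Aif1 and Gfap to catch pericytes and other glia.
3. If endothelium remains, follow the cocktail with 10 µL of CD31 MicroBeads alongside 20 µL of anti-biotin MicroBeads for 12 minutes at 2–8°C. One pass then retains both sets of labeled cells.
4. If oligodendrocytes remain, try anti-O4 depletion before the cocktail, as CD31 beads miss them.
5. Repeat the markers, because the evidence for these additions is thin.
6. Measure cells and RNA, since recovery spans tens to hundreds of thousands of cells or more. If any sample falls below about 100 ng, use one low-input library method throughout to keep samples comparable.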